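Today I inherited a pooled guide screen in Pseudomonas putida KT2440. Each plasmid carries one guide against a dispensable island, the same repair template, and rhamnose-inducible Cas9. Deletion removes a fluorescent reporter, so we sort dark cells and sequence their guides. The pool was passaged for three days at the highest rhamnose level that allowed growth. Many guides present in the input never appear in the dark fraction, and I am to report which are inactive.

What I have is a list of guides that work when Cas9 is low enough for days of growth. Weaker ones could be missing simply because they need more enzyme. Sorting does not change that, and deeper sequencing cannot find deletions that never formed.

The cells do not have to keep growing while they are induced. They only have to survive about one generation and recover afterward, so I can go above the concentration that arrests them.

I will expand the pool without rhamnose, wash it and split it. Portions will get about three, five and eight times the arresting concentration for one normal doubling time, provided the Cas9-free parent tolerates those doses. Two more will serve as uninduced and mildly induced controls. All will recover on rhamnose-free plates before sorting. I will measure survival, confirm deletions by PCR, and choose the best-editing dose that leaves enough survivors to cover the library.

This may not help if the promoter is saturated or repair is limiting. Until I know, my report will say "undetected under mild induction."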